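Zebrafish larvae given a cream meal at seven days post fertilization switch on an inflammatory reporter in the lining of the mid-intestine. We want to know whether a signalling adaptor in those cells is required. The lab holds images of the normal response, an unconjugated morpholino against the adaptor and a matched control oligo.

1. Immerse day-six larvae in 20 µM morpholino for 24 hours, with siblings in control oligo. Egg injection would largely have worn off by feeding time.
2. Omit carriers and gavage. Pinocytic mid-intestinal enterocytes take up ordinary oligo, and enough escapes endosomal trapping to act.
3. Keep the oligo present throughout the challenge, because persistence after washout is unknown.
4. Score only that segment, since uptake is confined there.
5. Measure knockdown in those cells, as supporting evidence is limited. Loss is partial, so an unchanged response cannot exclude the adaptor.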